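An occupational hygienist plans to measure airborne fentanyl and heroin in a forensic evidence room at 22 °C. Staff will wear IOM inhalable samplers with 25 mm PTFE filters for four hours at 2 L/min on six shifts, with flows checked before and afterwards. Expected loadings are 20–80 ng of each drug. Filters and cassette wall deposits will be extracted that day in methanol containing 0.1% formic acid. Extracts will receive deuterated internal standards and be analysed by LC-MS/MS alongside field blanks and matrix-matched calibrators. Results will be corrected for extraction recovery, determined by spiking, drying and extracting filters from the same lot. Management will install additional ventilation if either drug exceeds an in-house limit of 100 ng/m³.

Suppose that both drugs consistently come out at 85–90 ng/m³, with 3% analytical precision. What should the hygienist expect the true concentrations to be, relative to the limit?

Four hours at 2 L/min draws 0.48 m³ of air, so the reported concentrations correspond to about 41 to 43 ng of each drug. The limit corresponds to 48 ng. An unnoticed loss of just 5 to 7 ng would therefore erase the margin. The 3% precision cannot exclude this, because a consistent loss gives consistent results.

Several explanations for such a loss are already covered. Flow checks constrain the volume, and extracting the cassette captures wall deposits. Deuterated standards and matched calibrators compensate for ion suppression. Those standards arrive too late to track extraction, but the spiked filters do that. Methanol can react with heroin's ester groups, although prompt extraction and similarly treated spikes should limit the error.

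Now consider how a spiked filter differs from a worn one. The spike is dried and extracted, whereas the real deposit sits in a stream of 480 litres of air. That air delivers particles, but it can also carry molecules away and continually supplies moisture. PTFE releases drugs readily into solvent because it binds them weakly, and for the same reason it is a poor trap for vapour. Even a substance we call involatile can lose a few nanograms, and anything already present as vapour may pass straight through.

How much this matters depends on chemical form, which we are not told. Hydrochloride salts should barely evaporate at 22 °C. Free bases are more vulnerable, fentanyl more so than heroin. Heroin may instead hydrolyse to 6-acetylmorphine, which an assay for the parent drug would miss. These processes all lower the result, and the recovery correction includes none of the loss caused by sampling. Their size is uncertain, and could be small for dry, coarse salt particles.

The hygienist should therefore expect true concentrations at or above those reported, quite possibly over 100 ng/m³. A low bias is more likely than a high one, but an exceedance is not proven. Before ventilation is ruled out, filters spiked with about 40 ng of the forms handled should have clean air drawn through them for four hours at room humidity, with a sorbent behind them, and be compared with unaerated spikes.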